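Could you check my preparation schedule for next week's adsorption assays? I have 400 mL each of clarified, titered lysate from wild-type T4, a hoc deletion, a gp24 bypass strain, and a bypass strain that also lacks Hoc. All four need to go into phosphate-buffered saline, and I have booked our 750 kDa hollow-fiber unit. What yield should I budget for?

Budget separately for each strain. T4 lacking both gp24 and Hoc can lose infectivity during pumped filtration even though the membrane retains it. Exchange that strain by gravity on Sepharose 4B equilibrated in your saline, collecting the void-volume peak. Adsorption assays often tolerate the dilution.

Evidence is limited, so before using the cartridge, pilot an aliquot of each mutant beside wild type, with unpumped controls in saline. Calculate recovery as (output titer × output volume)/(input titer × input volume). Commit the remaining lysate only if repeated pilots deliver enough infectious phage.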